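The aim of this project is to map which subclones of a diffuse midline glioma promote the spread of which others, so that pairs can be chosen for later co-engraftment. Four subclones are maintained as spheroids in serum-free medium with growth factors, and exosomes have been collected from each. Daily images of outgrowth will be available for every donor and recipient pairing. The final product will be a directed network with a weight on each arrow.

Rationale. Arrows based on addition alone could be missed wherever a recipient's own exosomes and the medium already sustain maximal migration. Every pairing will therefore include suppression and add-back from the outset.

Recipient qualification. GW4869 will be titrated separately in each subclone, starting in the 10–20 µM range. The selected dose must maintain viability for the full assay and lower vesicle output per cell. A third or more of secretion is likely to remain. Recipients with no qualifying dose will be marked as unassessable for rescue.

Conditions. Each pairing will have four arms at equal DMSO: A, vehicle and plain liposomes; B, vehicle and donor exosomes; C, GW4869 and liposomes; and D, GW4869 and donor exosomes. Exosomes from untreated donors will be supplied at 10 µg/mL of protein at plating and at 48-hour intervals. Inhibition will be continuous, and imaging will last up to seven days.

Estimation. Areas will be normalised to time zero. Arrow weights will be D − C, with confidence intervals across independent experiments. We will also report simple addition, B − A, and inhibition, A − C. The rescued fraction, (D − C)/(A − C), will be given only where inhibition is clear. Unmasking will be tested as (D − C) − (B − A).

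Specificity. Each inhibited recipient will also receive an equal amount of its own exosomes. An arrow will be called donor-specific only if the donor outperforms this control.

Supporting checks. The design has a small evidence base, and saturation is a hypothesis. Shortlisted pairs will be checked with a cell-free mock isolate, proliferation measurements and reduced growth factors. Inhibition without rescue will prompt RAB27A knockdown, because GW4869 also changes ceramide metabolism.

Selection. Pairs with reproducible, donor-specific effects will have priority. Arrows found only under inhibition will be labelled accordingly, since they do not establish faster spread of untreated cells.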